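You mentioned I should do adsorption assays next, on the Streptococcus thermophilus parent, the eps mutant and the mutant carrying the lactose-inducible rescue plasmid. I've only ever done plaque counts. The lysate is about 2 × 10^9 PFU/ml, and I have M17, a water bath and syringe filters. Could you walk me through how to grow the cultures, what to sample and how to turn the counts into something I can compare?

You'll mix phage with cells, remove the cells and count the phage left free, so it's still a plaque assay.

1. Grow all three strains at 42 °C in M17 with 1% lactose to OD600 about 0.5, keeping selection on the plasmid. Using lactose throughout induces the rescue without confounding the comparison. Include an empty-vector mutant if available.
2. Match the ODs, add CaCl2 to 10 mM and prewarm 5 ml of each, plus a cell-free medium control.
3. Dilute the lysate 1:100 and add 50 µl per tube, giving 2 × 10^5 PFU/ml, so cells are in large excess.
4. Incubate at 42 °C and sample at 5, 10 and 15 minutes, before progeny appear. Immediately pass 1 ml through a fresh 0.45 µm filter onto ice. Filter the control too, since membranes can retain phage.
5. Plate 100 µl of tenfold dilutions, from neat to 1:1,000, always on the parent, with calcium in the agar.
6. Calculate percent adsorbed as 100 × (1 − sample titre/control titre). For example, 20 plaques against 200 at the same dilution is 90%.

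Run three independent cultures and stagger the tubes by two minutes. Low adsorption in the mutant, restored by the plasmid, supports the polysaccharide being the receptor. Credit the gene only with the gain over the mutant also grown in lactose, since an inducing sugar can sometimes mask a polysaccharide defect by itself, though that's uncertain in S. thermophilus. If even the parent adsorbs poorly, concentrate all the cultures fivefold.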